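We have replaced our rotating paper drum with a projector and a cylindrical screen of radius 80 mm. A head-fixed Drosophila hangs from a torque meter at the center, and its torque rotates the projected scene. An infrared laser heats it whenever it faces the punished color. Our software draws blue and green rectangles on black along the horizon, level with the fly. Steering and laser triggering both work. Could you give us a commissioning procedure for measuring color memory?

The most important change is to draw the rectangles about 20° above the eye's equator. On black, patterns at or below eye level can yield near-zero memory even when flies discriminate them and avoid the laser. Retinal position appears to be what matters, so projected patterns need the same care as paper ones.

1. Draw four alternating bars, 40° wide and 20° high, with centers 90° apart at +20° elevation.

2. Check their position on the screen itself. Height above the eye is radius × tan(elevation), so your edges belong at 14.1 and 46.2 mm. Measure from the fly's eye level, which may differ from the middle of the image.

3. Measure and level every head under a scaled eyepiece, with the clamp oriented as in the rig. Frontal retinal elevation is approximately pattern elevation minus upward pitch. Tilting heads down cannot fully replace redrawing the bars, because lateral images barely move.

4. Record a pretraining period, training and a heat-off test, balancing the punished color across flies. Score the test as (safe time − punished time)/total time.

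5. Run separate groups from −20° to +30° in 10° steps. The suggested angle comes from young females of one strain in one apparatus, so it needs checking on yours. Choose by the heat-off score, compare elevations with a Kruskal-Wallis test, and confirm your choice in fresh flies.

6. If memory is weak, recheck screen geometry and head pitch first. Then Fourier-transform the pretraining heading histogram and calculate 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. Values near one suggest no spontaneous pattern preference, but a high value does not validate the layout.

7. As a second diagnostic, low-pass filter training torque at 6 Hz and count spikes more than three standard deviations from zero. Calculate (spike rate in punished quadrants − rate in safe quadrants)/overall rate. On black, this tends to peak at the elevations where memory does.

If you later project a white background, repeat the pilot, because these angles do not transfer.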